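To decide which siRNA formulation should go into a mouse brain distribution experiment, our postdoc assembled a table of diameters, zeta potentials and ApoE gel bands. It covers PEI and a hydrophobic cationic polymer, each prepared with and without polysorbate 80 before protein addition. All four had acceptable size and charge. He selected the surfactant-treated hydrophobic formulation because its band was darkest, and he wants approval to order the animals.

Most people would also pick the darkest band, but that can select an inactive formulation. Although useful on solid nanoparticles, polysorbate precoating can increase ApoE binding to polyplexes while stopping cell entry, with no warning from size or charge. He should add ApoE straight to surfactant-free polyplexes and rank candidates by knockdown and trypan-blue-quenched uptake against uncoated controls. The hydrophobic polymer should benefit more than PEI, though few polymers have been examined. Hold the order until then, and remember that better uptake in culture may bring no improvement in brain delivery.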